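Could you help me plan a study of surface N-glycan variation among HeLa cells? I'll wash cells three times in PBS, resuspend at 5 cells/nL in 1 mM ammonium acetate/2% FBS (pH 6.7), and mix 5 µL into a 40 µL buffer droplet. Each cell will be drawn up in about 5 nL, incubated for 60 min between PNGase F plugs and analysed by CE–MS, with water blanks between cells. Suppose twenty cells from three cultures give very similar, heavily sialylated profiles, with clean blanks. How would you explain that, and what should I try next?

The 2% FBS stands out, because it puts glycoproteins back after your washes. Assuming the droplet is serum-free, ninefold dilution leaves about 0.2% serum, so each 5 nL carries roughly 400 pg of serum protein. Something like 100 pg of that is fetuin and other heavily sialylated glycoproteins, against perhaps a few picograms of glycoprotein on one HeLa surface. PNGase F will act on both.

Your uniform profiles are therefore probably dominated by bovine serum glycans, and cannot show that the cells are alike. All three cultures receive the same additive, while water blanks contain none and would look clean regardless.

Next, run 5 nL of cell-free liquid from the same droplet through the full digestion. I would expect it to reproduce most of the profile. Then repeat with washed cells in a serum-free, osmotically balanced buffer, checking membrane integrity and keeping matched droplet blanks. Subtracting so large a background would be unreliable. Also dilute further or confirm each capture under the microscope, since 5 nL at your droplet density averages nearly three cells.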